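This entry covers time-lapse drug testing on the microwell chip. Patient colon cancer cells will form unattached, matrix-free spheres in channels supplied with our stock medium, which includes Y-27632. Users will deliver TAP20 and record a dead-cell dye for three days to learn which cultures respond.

1. Form spheres with and without Y-27632, using separate reservoirs. The supplement abolishes TAP20-induced core death in free-floating patient colon spheres, so stock medium alone can miss a response. Results vary by lab, and the chip needs its own check.
2. Assign vehicle and drug channels to each medium. Start with three days of formation and 72 hours of 5 µM TAP20, a schedule workable in plates.
3. Inspect vehicle recordings for survival, growth and compaction, because withdrawal can stall spheres and conceal a response too.
4. Measure dye in the cores against the same medium's vehicle, so that background death isn't credited to the drug.
5. If neither medium shows killing, check TP53, confirm blockade of starvation-induced ATF4 in monolayers, and load LoVo spheroids without Y-27632 to test the setup. Don't use glutamine starvation as a positive control, since GCN2 inhibition can either kill or protect under it.
6. Log negatives without healthy unsupplemented controls as undetermined. Report both conditions when only unsupplemented spheres respond, and keep the stock medium when killing is similar in both.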